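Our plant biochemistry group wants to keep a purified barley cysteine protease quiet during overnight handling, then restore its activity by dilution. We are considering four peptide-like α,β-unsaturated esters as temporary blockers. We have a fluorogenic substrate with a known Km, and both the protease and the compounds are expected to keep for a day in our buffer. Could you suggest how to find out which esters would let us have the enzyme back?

Most people would wait for the progress curve to flatten, dilute, and trust whatever returned. With human cathepsin L, that can badly understate lasting inhibition. Some esters of this class stop it in half an hour and remain largely removable at 1 hour, yet almost no activity returns after 12. If your barley enzyme shares this behaviour, a short test would approve a blocker that fails you the next morning.

First confirm that the protease and esters really do last overnight. Then set up a 1-hour and a 12-hour preincubation for every ester, extending the longer one if your handling will take more time. You can begin with 100 nM enzyme and 500 nM inhibitor in your own buffer. Carry vehicle and established reversible and irreversible inhibitors through both waits.

At each time, dilute 100-fold into substrate at around five times Km. Watch for a steepening trace, and read on until the slope is constant. Express that slope as a fraction of the slope from vehicle-treated enzyme of identical age. Cathepsin L sheds more than a third of its activity over this interval unaided, which shows how far a mismatched control can skew the answer.

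Now compare the two fractions. If, as is likely for cathepsin L, an early loose complex slowly becomes a permanent adduct, a falling fraction means enzyme lost for good. Yet a reversible aldehyde produces the same fall, so leave such an ester unclassified for now. Try prolonged dialysis of its 12-hour sample, followed by an activity assay and mass spectrometry, and do the same if recovery appears only at the later time. One option is native mass spectrometry after clearing free inhibitor. This tests stability in the gas phase, where reversible adducts can survive gentle conditions, so use high collision energy. Only continued inactivity together with a surviving adduct justifies "irreversible".

For your overnight work, choose an ester that returns ample and similar activity after both waits.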